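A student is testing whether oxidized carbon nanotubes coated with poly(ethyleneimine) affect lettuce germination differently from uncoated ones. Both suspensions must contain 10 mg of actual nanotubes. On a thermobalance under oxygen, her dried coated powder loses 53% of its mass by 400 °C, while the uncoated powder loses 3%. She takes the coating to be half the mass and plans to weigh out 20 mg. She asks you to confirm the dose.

Question 1. What could be wrong with weighing out 20 mg?

Answer. It could deliver too many nanotubes, making a dose effect look like a coating effect. Polyamine-coated tubes seem to burn with their polymer at temperatures that uncoated tubes survive. Her blank misses this interaction, so the apparent coating fraction could be two or three times the real one.

Question 2. How should she find the right amount?

Answer. She should remove free polymer and other nitrogen sources by washing, dry the powder, and obtain elemental nitrogen percentages for it, the starting tubes and the exact polymer used. The polymer fraction is f = (N_coated − N_uncoated)/(N_polymer − N_uncoated), provided the nitrogen gain is well above the noise. She then weighs out 10 mg/(1 − f). If f were 0.22, she would need 12.8 mg, and her original portion would have contained 15.6 mg of tubes.

Question 3. Could she just scale down her thermal estimate?

Answer. No. The evidence for early burning is indirect and covers few materials, so no general factor exists. Comparing her own two estimates will show the discrepancy. Until then, her nanotube dose is unknown.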